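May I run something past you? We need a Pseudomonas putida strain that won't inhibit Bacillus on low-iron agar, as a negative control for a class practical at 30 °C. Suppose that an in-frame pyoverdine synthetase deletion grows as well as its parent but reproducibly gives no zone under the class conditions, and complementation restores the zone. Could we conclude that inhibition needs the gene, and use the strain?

People will ask whether the mutant is merely sickly, but its normal growth answers that.

A subtler issue with any deletion is that several outputs may depend on the missing part. Blocking pyoverdine synthesis can also eliminate a separate antimicrobial, possibly through common machinery. That misleads anyone who names the inhibitor from the mutant, a claim that needs purified compound tested at realistic levels.

You, however, are asking only whether the gene is needed and the zone absent. Both answers hold whether the deletion removes one compound or several. Use the strain without any chemical follow-up, and tell the class that inhibition under these conditions requires this biosynthetic gene.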